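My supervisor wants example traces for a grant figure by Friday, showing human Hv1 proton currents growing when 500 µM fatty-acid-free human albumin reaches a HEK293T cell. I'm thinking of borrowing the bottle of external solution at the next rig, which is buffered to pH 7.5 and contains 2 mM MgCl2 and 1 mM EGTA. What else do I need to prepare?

That bottle's EGTA would spoil the figure. In HEK293T cells, 1 mM of this chelator outside already shifts human Hv1 activation by roughly −40 mV and masks albumin's effect. I'd get large baseline currents and little change on adding protein. Switching to EDTA is no escape, since it shifts these cells' currents equally far.

Without chelator, albumin produces a shift of similar size itself. I'll make fresh bath from 100 mM HEPES, 100 mM NaCl and 10 mM glucose, dissolve the albumin in a portion, adjust both to pH 7.5 and record with those.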